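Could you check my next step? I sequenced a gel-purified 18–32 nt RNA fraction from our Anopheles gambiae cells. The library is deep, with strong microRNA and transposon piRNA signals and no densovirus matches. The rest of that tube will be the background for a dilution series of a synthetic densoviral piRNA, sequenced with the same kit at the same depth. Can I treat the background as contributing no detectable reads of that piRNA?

Search your trimmed reads for the synthetic piRNA's sequence, allowing one mismatch, and go ahead if it is absent. An empty library misleads when it is used to declare cells uninfected, since densovirus can persist without yielding small RNAs. Your question concerns only the small RNAs in the tube you sequenced, and you have measured exactly those, so this experiment needs no PCR test for infection. Divide the fraction equally, add your dilutions, keep one unspiked blank, and plot normalized counts against the amount added.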